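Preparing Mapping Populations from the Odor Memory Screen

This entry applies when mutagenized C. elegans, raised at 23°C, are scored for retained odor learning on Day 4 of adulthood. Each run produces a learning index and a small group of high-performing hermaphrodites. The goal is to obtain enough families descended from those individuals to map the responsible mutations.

1. Give the whole cohort 25 µM FUdR from 48 to 72 hours after egg preparation. Mapping requires descendants, and pulsed Day 4 mothers yield more than mating alone provides.
2. Wash onto seeded, drug-free plates at 72 hours, because continued exposure prevents hatching.
3. Select without azide at 144 hours and add unmutagenized Day 1 males, because self-sperm are nearly spent.
4. Pulse and reselect their F2 to recover recessive homozygotes.

Evidence is sparse, so first count offspring from pulsed and untreated Day 4 wild type, with and without males.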